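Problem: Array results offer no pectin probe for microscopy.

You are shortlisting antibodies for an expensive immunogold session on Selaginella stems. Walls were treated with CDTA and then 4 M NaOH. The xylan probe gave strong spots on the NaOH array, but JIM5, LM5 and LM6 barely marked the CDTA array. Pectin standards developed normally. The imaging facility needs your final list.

Likely cause: You screened the wrong fraction. Unlike most plants, spikemosses give up little pectin signal until the alkali step.

Remedy: Before rejecting any probe, run JIM5, LM5 and LM6 on the NaOH extract. Expected ester loss is no reason to exclude JIM5, which can bind homogalacturonan even after 4 M NaOH. Add LM19 to catch unesterified homogalacturonan, since JIM5 performance after alkali varies. Shortlist antibodies that bind either extract, and try the remaining ones on an ordinary section, because some pectin escapes extraction altogether.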